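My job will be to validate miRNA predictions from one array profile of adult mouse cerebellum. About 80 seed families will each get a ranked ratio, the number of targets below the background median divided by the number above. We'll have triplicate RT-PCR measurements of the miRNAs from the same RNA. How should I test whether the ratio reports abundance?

The score runs both ways from neutral, but the process it's supposed to track pushes only one way. With an indicator like that, half the range can carry all the information. As the active agent dwindles, its effect vanishes before it does, and whatever spreads out the remaining scores may be unrelated to it. A line fitted through a slope and a plateau still slopes.

So a single correlation across my 80 families could look respectable purely because of those with lowered targets. I'd then endorse the whole scale, and people would read the smallest ratios as the rarest miRNAs. Yet families with raised targets aren't detectably rarer than those with unshifted targets, probably because many of the latter already repress too weakly to see.

I'll test the two halves separately. Before looking at the RT-PCR values, I'll sort families into lowered, unshifted and raised groups. Then I'll compare miRNA abundance for lowered against unshifted, expecting the lowered group to be higher, and for raised against unshifted, expecting little or no difference. I'll also tabulate 3′UTR length and GC content, since raised sets tend towards long, GC-poor UTRs and may owe their position to the genes themselves. Unless that second comparison surprises me, I'll read high ratios as suggesting abundance, and give middling and low ratios the same description: no detected repression.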